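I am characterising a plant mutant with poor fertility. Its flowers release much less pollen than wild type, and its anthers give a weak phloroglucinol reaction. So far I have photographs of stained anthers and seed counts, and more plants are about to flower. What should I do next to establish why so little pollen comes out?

Find out whether the anthers open and what they contain. It is tempting to assume that they lack the lignin needed to split, but phloroglucinol chiefly detects one minor component, coniferaldehyde residues. An almost unstained anther may be lignified and open normally, yet have only dead pollen inside.

With wild-type controls and three or more biological replicates, cut sections spanning the normal time of opening and stain them with toluidine blue. Score the septum, stomium and pollen. Also treat whole anthers with Alexander stain, which makes filled grains purple and empty walls green. Absent or delayed opening with pollen inside means failed dehiscence. Timely opening with collapsed grains means abortion.

Afterwards, assess remaining grains with DAPI and a germination test, and compare cleared endothecium autofluorescence under matched confocal settings, exciting at 405 nm and collecting at 420–530 nm. Check female fertility with wild-type pollen and transmission with reciprocal heterozygote crosses.

Until you have looked inside, call the cause undetermined. Even successful complementation would not justify "likely impairs dehiscence".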